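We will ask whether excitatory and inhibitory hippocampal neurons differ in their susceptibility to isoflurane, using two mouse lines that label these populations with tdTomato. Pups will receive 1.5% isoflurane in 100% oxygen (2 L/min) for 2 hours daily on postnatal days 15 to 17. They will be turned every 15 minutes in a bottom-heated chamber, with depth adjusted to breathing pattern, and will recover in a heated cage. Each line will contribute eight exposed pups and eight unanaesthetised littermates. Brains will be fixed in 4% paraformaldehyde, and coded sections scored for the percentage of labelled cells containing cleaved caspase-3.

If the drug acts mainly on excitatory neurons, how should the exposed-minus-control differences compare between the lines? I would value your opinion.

My first thought is that anaesthesia can depress breathing and circulation, so some neurons might die of oxygen shortage. That could mimic selectivity, because CA1 pyramidal cells are especially sensitive to it. However, it would take severe, sustained hypoxaemia or hypotension, and 1.5% isoflurane is a moderate dose at this age. With pure oxygen, warming and depth adjusted to breathing, I would expect some carbon dioxide retention but little chance of hypoxic injury. The 2 L/min flow limits rebreathing, and although dry gas cools the pups, the heating and regular turning should offset that.

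Next I wonder what else the oxygen does, since the controls presumably breathe air. Hyperoxia can cause apoptosis in developing brain, but mainly in the first postnatal week and with longer exposures. Two-hour sessions in the third week, with the accompanying brief separation from the dam, are unlikely to rival a real drug effect.

Then I consider the label and fixative. Paraformaldehyde preserves both tdTomato fluorescence and the cleaved caspase-3 epitope well, and any baseline toxicity from the reporter is subtracted using each line's own littermates. Dying cells eventually lose their fluorescence, but caspase-3 is activated while they are still largely intact. To reverse the comparison, label loss would have to be much faster in excitatory cells, and I see no reason to expect that with the same fluorophore.

So, if the drug acts mainly on excitatory neurons, I expect a larger exposed-minus-control difference in the excitatory line, and a smaller or near-zero one in the inhibitory line. Scoring percentages already allows for excitatory cells being more numerous. Absolute values will probably be low, since these pups are past peak vulnerability, and the staining is transient, so I would fix both lines at the same interval, within hours of the last exposure. The line-by-exposure interaction then tests your question directly.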